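Can a measurement repeat perfectly and still be wrong?

Plant biologists often identify a gene's expressed sequence by amplifying its transcripts and taking the commonest clone. Where a duplicated first exon gives two transcripts, one can amplify better, probably because their untranslated leaders differ. A minor form then wins in every replicate.

Human geneticists estimate gene copy number from a ratio of PCR products. A variant beneath a primer can stop one copy amplifying, so someone with four copies scores a tidy three each time.

Both counts reflect ease of recovery as well as abundance.

**Exercise**

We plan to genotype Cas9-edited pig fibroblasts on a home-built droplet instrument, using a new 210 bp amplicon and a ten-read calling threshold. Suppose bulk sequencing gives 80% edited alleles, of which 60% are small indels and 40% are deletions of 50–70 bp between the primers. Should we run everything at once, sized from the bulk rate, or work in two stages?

**Solution**

This plan also counts unlike sequences after copying them together, so a poorly recovered one will read low. The alleles correspond to the transcripts or gene copies, and the cell calls to the clone tally or ratio. Unlike the missing gene copy, however, every allele retains its primer sites, so merely changing primers may not help.

The analogy cannot say which alleles lose. Limited evidence from commercial droplet assays indicates that deletions over about 40 bp can be substantially under-reported in short amplicons, probably because shortened products are recovered poorly. On this instrument that is a suspicion, but it could leave us short of identifiably edited cells.

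Choose two stages. Budget provisionally for small indels alone: 0.80 × 0.60 = 48% reported editing. First run a small sample alongside bulk sequencing of the same population, and compare indel-length histograms. A shortfall confined to long deletions would suggest assay bias. Size the second stage on 80% only if those deletions come through.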